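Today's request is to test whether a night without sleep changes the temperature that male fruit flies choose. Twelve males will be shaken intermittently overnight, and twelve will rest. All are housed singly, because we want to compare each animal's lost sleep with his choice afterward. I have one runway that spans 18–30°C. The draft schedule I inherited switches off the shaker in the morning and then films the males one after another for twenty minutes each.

I should give each male three undisturbed minutes, take one temperature reading where he sits, and move on. Lone flies have settled by about then, so filming for twenty minutes would add little.

It would also cost me the effect. With two minutes of handling, the draft takes almost nine hours. Waiting males would nap, and about two hours of recovery sleep erases the warm shift, which is only 1–2°C to begin with. Meanwhile, everyone's preference would be climbing with the time of day.

Five minutes per male, handling included, puts all 24 inside two hours. I will fix that window, alternate shaken and rested males, and stagger the deprivation so that each shaken male has the same brief recovery before testing. Between males I will recheck the gradient.

Support for the short timing is still thin, and tired flies might walk slowly. Beforehand I will compare 3, 10 and 20 minutes with about a dozen spares each, and extend the trial only if the drift could obscure that shift.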